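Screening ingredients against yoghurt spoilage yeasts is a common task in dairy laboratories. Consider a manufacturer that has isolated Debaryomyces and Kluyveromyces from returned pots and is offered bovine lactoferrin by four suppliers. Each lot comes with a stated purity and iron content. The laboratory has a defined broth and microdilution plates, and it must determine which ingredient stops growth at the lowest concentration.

An inhibitory concentration arises from everything in the powder. Intact lactoferrin withholds iron, while fragments formed by proteolysis can be much more antifungal than the parent protein. Purity and iron figures describe only the first contribution. Lots with equal spare binding capacity can therefore differ widely, and an intact lot may remain about 16-fold weaker than a fragment-rich one even when its iron saturation is brought lower.

The most informative first measurement is thus a fragment profile. Each lot is run on SDS-PAGE at about 2 and 100 μg per lane, the heavy loading serving to reveal minor species. Material near 15, 20–30 and 50–60 kDa is noted and confirmed by MALDI-TOF.

Iron status is then varied within every lot. One portion is left as supplied. Another is depleted by a day of dialysis against pH 3 citrate and a day against water. A third receives two irons per protein as ferric nitrilotriacetate and is dialysed. Protein is assayed again because dialysis changes volumes, and iron is determined by ICP-MS. Percent saturation equals 100 × moles of iron / (2 × moles of lactoferrin).

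All portions are tested side by side in the same broth with the same endpoint. Dilutions should reach about 1,024 μg/ml so that weak lots are more likely to yield a value. Differences among depleted portions estimate the effect of source, and differences within a lot estimate the effect of iron. A single doubling establishes neither.

A potent powder may retain activity through dialysis yet lose it on iron loading. This pattern is compatible with a role for fragments, since dialysis may retain them and bound iron protects the protein from further cleavage. Demonstrating that role requires size fractions or a controlled digest.

Few products underlie these expectations. The chosen ingredient must be checked in yoghurt itself, and it should not be assumed to control moulds.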